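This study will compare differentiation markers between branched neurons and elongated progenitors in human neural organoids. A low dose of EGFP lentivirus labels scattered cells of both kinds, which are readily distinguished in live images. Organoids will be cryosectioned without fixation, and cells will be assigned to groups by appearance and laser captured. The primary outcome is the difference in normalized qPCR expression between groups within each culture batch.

We will replace soluble EGFP with directly fused ChR2-YFP or eNpHR3.0-YFP, because group assignment depends on seeing processes. Multipass anchors retain fluorescent outlines through drying and solvents. Free EGFP disappears from air-dried unfixed sections, however clear the live images.

Organoids are untested, and existing support is qualitative, from mouse dentate gyrus and cultured cells. Collection will therefore begin only once both shapes are recognizable in a fully processed unfixed pilot with approximately 10% labeling.

Sections of 10–12 µm will receive five minutes of air-drying, 30 seconds in each of 75%, 95% and 100% ethanol, and one minute of xylene. Each sample will comprise 100–300 somata, chosen at 40×, lysed within an hour and amplified.

Before comparing groups, we will check identity with independent markers and reporter enrichment over unlabeled neighbors. Untransduced organoids will help assess whether the construct alters our target genes.

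For any secondary analysis requiring only labeled somata, we will first pilot the existing EGFP organoids, embedded fresh with sections kept frozen until rapid ethanol and xylene dehydration.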